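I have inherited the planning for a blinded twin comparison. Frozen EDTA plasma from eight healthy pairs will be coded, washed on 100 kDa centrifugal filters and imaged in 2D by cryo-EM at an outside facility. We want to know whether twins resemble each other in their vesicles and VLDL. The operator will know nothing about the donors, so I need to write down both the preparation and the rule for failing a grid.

Blinding won't change what filter-washed human plasma looks like: highly granular, with discernible VLDL and indistinct LDL. I have only limited visual evidence for that, but my rule will forbid failing such a grid on those features alone.

Size exclusion clears the background, so I'm changing the preparation. For each twin, I'll load 0.5 mL of plasma on a 35 nm qEVoriginal Gen 2 column in DPBS, let 2.9 mL through and collect four 0.4 mL fractions. The facility will get fraction two under its code.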